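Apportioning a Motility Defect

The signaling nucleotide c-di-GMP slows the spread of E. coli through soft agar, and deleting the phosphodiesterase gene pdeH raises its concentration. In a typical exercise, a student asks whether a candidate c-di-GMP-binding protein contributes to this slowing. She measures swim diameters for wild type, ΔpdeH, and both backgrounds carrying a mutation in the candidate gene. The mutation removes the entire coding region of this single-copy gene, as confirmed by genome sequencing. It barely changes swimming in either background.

A weak phenotype is informative once the function under test is known to be absent. Doubt arises with binding-site substitutions that leave part of a pocket standing. The traditional ppGpp Site 1 allele of RNA polymerase, for example, spares guanine recognition and understates that site's importance in DNA damage survival. Such alleles call for a binding assay and, where necessary, removal of the base contacts.

In this exercise the whole coding region is missing. No protein is made, so no pocket remains, and the standard genetic comparison is sufficient.

Inoculate independent cultures of all four strains into the same batch of soft agar and measure them after equal incubation. Divide the ΔpdeH diameter by the wild-type diameter. Then divide the double-mutant diameter by that of the candidate deletion alone. Compare the two ratios, with confidence intervals.

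If they agree closely, conclude that the protein is not needed for most of the slowing under these conditions. It is then reasonable to examine other or redundant effectors, such as the flagellar brake YcgR.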